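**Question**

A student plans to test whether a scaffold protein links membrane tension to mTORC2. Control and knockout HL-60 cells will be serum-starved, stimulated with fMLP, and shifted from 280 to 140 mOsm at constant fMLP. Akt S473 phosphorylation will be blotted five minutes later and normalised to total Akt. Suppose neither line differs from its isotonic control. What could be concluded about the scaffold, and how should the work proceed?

**Model answer**

The design treats the strength of an external challenge as evidence of an internal change. Cells can compensate for moderate challenges, in which case a pathway downstream is never engaged, and intact and broken versions look alike. Here dilution may have failed to raise tension in either line. Calling the scaffold dispensable, or mTORC2 insensitive to tension, would risk a false negative. Nothing yet follows about the protein.

Tension is not necessarily proportional to dilution. Stimulated HL-60 cells can show unchanged tether force and polarity at 140 mOsm, but increased force and loss of polarity at 70 mOsm. Membrane reservoirs and volume regulation are possible explanations. Because laboratories report differing outcomes, the student must establish the effective dose locally.

Both lines should be titrated down to 70 mOsm, which takes three volumes of water, with fMLP maintained. Tether force should be measured in the same cells before and about five minutes after the shock. The baseline matters because lines that start at different tensions can converge. The blot should then be repeated at the mildest dose that raises force in both. Phosphorylation should increase in the controls, and only then can its absence in the knockout implicate the scaffold.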